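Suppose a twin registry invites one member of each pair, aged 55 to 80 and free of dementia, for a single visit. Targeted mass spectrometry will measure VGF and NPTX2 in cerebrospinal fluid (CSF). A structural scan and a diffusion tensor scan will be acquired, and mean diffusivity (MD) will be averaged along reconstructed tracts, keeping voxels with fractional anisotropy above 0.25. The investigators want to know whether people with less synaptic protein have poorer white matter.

Start with what is measured. The protein is a concentration in fluid, and MD describes all the water in a voxel. Larger ventricles might dilute the first and raise the second through CSF contamination. Alternatively, neurodegeneration might lower the protein, injure the tracts and enlarge the ventricles. Neither account is established, but both give ventricular size, V, a place in the equations.

With protein P and the same covariates throughout, write three linear regressions:

MD = b0 × P + covariate terms

MD = b1 × P + g × V + covariate terms

V = d × P + covariate terms

Substituting the third into the second gives b0 = b1 + g × d. If larger ventricles accompany less protein and higher MD, then g × d is negative, and the ordinary slope carries that extra negative piece.

In cross-sectional data from mostly White, highly educated adults without dementia, VGF and NPTX2 associations do weaken when V is added, and most lose significance. The anisotropy cutoff does not prevent this, and adjusting for white matter volume, Alzheimer's biomarkers or vascular risk does not reveal it. Expect it with this design too, and estimate both slopes.

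1. Measure total ventricular and intracranial volumes on the structural scan.
2. Regress the first on the second, and standardize the residual to obtain V.
3. For each protein and tract, fit the two MD equations in identical participants.
4. Give b0 and b1 with confidence intervals. Where b0 is clear, add the attenuation, 1 − b1/b0.

If b1's interval excludes zero, an association remains, though contamination from CSF outside the ventricles is still possible. If the slope shrinks and its interval includes zero, it cannot be separated from ventricular enlargement. If it hardly changes but the interval includes zero, it is imprecise.

The algebra cannot say whether g × d is artifact or real degeneration, so publish both slopes.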